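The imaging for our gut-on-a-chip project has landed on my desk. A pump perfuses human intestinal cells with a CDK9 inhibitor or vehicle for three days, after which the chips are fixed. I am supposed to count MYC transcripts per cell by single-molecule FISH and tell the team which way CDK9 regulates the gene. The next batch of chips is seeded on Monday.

Steady perfusion guarantees delivery, but cells may regain kinase activity, and a transcript can rebound even if they do not. Day-three counts could therefore point the wrong way.

I will fix extra treated and vehicle chips at 2, 6 and 24 hours, since the timing here is unknown. At those times and the endpoint, I will count transcripts and stain for polymerase II phospho-Ser2, normalised to total polymerase. I will take the direction from the earliest chips whose treated-to-vehicle staining ratio is clearly below one, and flag any later reversal as possible rebound.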